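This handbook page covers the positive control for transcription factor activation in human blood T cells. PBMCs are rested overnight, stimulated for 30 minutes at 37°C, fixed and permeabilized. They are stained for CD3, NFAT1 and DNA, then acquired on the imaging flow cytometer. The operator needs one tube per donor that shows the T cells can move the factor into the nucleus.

The customary control is PMA plus ionomycin, and its flaw is that it encourages people to assume every readout requires both. That assumption fails for IκBα and phospho-p65, where 50 nM PMA alone shifts essentially all T and B cells in 30 minutes. This panel measures NFAT1, however, whose nuclear entry depends on calcium and calcineurin. The customary control is correct here.

1. Suspend the cells in warm, calcium-containing medium, because sustained signaling needs calcium influx.
2. Add 50 nM PMA and 1 µM ionomycin to the control tube. Ionomycin provides the calcium rise that PMA does not.
3. Give a second tube matching solvent, so that each donor has a baseline.
4. Fix promptly at 30 minutes without first washing out the stimulus, because NFAT1 returns to the cytoplasm when calcium falls.
5. Score the overlap of NFAT1 and DNA in focused, single CD3-positive cells, since location is what changes.
6. If NFAT1 stays cytoplasmic, check the ionomycin and medium first, because a missing calcium signal would explain it.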